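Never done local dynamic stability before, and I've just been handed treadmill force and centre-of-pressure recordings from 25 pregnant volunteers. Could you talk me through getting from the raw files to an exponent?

I'd calculate the short-term exponent with Rosenstein's method, which measures how quickly similar walking states drift apart. Higher values mean less local stability. MATLAB's lyapunovExponent does this if you have the Predictive Maintenance Toolbox.

Plot the recordings first and discard the first minute. For dual belts, sum the forces and calculate a combined, force-weighted centre of pressure (COP). Low-pass filter everything identically at about 20 Hz, remove slow COP drift, and find heel strikes using a 30 to 50 N threshold per belt, or the COP pattern on a single plate.

Take the same number of consecutive strides from everyone, ideally 150, and resample each whole series to average 100 points per stride. Start with mediolateral COP. Build its state space from time-delayed copies, choosing the delay by average mutual information (often 10 to 25 samples) and the dimension by false nearest neighbours (often 5 or 6). Use the group medians for everyone.

For each point, find its nearest neighbour at least one stride away in time, and follow their separation. Average the log distances and plot until they level off. Allow roughly two strides for mediolateral COP, under one for vertical force and longest for anteroposterior COP, though pregnancy and drift removal may shift these. Since one window won't suit all three, fit a line between the first crossings of 10% and 90% of the rise from starting value to maximum. That slope, expressed per stride, is your exponent. Also report the conventional half-stride fit for comparison with published values.

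Inspect every fit to check that it spans the rapid rise, using a fixed window per signal if a slow tail dominates, and test your code on the Lorenz system (about 0.9 per time unit). When comparing volunteers, account for walking speed, gestational week and handrail use.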